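Pre-incubated on ice, an antibody blocks the human cell-death protein BAK yet seems useless against the mouse version. It binds mouse BAK more slowly, possibly because a loop must first move aside, and needs a warm incubation to show what it can do.

I've also been reading about soil bacteria ranked by their output of iron-scavenging molecules. Feed them all succinate, and a strain that excels on glucose may come last. Both tests treat everyone identically, and so reward whichever entrant the treatment happens to suit.

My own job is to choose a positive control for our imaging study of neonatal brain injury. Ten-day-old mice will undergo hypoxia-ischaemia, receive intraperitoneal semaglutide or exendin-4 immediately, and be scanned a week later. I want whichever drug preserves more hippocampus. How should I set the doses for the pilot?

One dose for both is tempting, but two different molecules needn't share a working range, and the one pushed outside its range gets underrated. That dose would be my ice bucket, or my succinate.

The reading can't tell me which drug would suffer, and here the trouble is excess. In injured pups, 0.5 µg/g semaglutide can cause hypoglycaemia within 30 minutes, lasting at least a day, with extra deaths. Exendin-4 at that dose doesn't. Low glucose probably hides the protection, so I could discard a good control.

I'll titrate each separately, spanning 0.1–0.5 µg/g in single injections for semaglutide. I'll measure blood glucose in injured pups before dosing and at 30 minutes, 2 hours and 24 hours, and include 0.25 µg/g with 2 mg/g oral glucose, alongside vehicle with glucose. A regimen qualifies only if it protects with normal glucose and no excess deaths.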